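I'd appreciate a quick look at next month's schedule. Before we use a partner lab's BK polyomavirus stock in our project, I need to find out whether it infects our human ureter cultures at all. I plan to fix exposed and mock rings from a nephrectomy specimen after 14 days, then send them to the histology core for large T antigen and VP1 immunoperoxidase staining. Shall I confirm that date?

Your date suits your stains. I would ask for about three weeks if you were measuring APOBEC3, which is nearly absent at two and appears later, largely in antigen-negative cells around those being shed. You are looking only for large T antigen and VP1, and infected ureter expresses both widely by day 14.

Have the core run exposed rings, mocks and a known positive section together. Check that the urothelium is preserved, and look for nuclear staining that the mocks lack. Go ahead and confirm day 14.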